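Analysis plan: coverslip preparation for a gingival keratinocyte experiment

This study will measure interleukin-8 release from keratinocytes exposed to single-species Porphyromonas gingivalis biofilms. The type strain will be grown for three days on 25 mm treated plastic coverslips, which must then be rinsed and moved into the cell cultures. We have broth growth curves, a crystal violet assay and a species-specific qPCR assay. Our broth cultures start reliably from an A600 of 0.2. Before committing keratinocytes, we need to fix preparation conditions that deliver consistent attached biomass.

The default seeding density will be an A600 of 0.01. We will not borrow the broth value, because heavy seeding can diminish or abolish biofilm formation by this strain, whereas 0.01 establishes well through daily medium changes. That trend has been noted in only one laboratory, and its size and cause are unknown. We will therefore verify the default against 0.003, 0.03, 0.1 and 0.3, using three independent cultures.

Brain heart infusion containing hemin and menadione will be pre-reduced for 48 hours or longer. Each 48-hour anaerobic culture will be washed once with PBS and taken up in this medium. Dilutions will follow the formula stock volume = target A600 × final volume ÷ stock A600. Coverslips will spend 72 hours under anaerobic conditions, with about 75% of the medium renewed daily, and will receive a single gentle PBS rinse.

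The primary outcome will be retained crystal violet minus the value for a medium-only coverslip. We will plot this against seeding density for each culture and select the density with consistently strong staining. Turbidity will play no part in selection, since suspended cells do not transfer with the film. Parallel coverslips will be checked by qPCR, which will not be reported as a viable count because it includes dead cells and extracellular DNA.

Failures will be handled by two rules. Bare coverslips in turbid wells will be treated as probable attachment failures, and a lower density will be tried before any higher one. Bare coverslips in clear wells will prompt checks of culture viability and anaerobiosis.

The selection will be repeated after any change in strain, medium, surface or duration. Later work with other species, or with P. gingivalis added to an existing streptococcal film, will have its density set separately.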